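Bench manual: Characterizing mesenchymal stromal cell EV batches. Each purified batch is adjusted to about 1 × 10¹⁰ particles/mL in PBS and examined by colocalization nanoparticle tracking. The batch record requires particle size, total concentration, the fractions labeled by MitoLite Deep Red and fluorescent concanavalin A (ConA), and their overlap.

Never add these dyes together. Despite having another target, ConA can nearly eliminate MitoLite detection during co-incubation.

1. Choose nonsaturating dye concentrations with particle-free blanks, to avoid counting dye.
2. **Add MitoLite first**, using 1 µL per 10 µL of EVs. Keep dark at room temperature for an hour, our unoptimized starting interval. This preserves most of its signal.
3. Add 1 µL of ConA without washing. Allow another hour for binding, dilute to 1 mL with PBS, and record scatter and both colors.
4. **Check each channel against its matched single stain**, because support for this procedure is limited and losses may remain. Divide fluorescent by scatter concentration, then divide the dual-stain value by the single-stain value. For losses beyond replicate spread, prolong step 2 or lower ConA.
5. Compare scatter sizes and counts with unstained EVs to reveal aggregation.
6. Treat an aliquot with 0.5% NP-40 for 30 minutes before dilution. Membrane-dependent overlap should disappear. ConA signal may survive, so it cannot identify vesicles alone.
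7. Record overlap relative to each channel, since their totals differ.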